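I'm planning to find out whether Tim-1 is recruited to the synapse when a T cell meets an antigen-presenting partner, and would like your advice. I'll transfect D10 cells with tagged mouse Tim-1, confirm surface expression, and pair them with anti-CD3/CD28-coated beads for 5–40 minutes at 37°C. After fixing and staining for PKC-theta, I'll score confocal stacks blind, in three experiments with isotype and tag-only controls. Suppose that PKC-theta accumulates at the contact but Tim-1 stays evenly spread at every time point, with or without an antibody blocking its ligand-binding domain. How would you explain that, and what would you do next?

Let's draw the two sides of the contact. On the T cell we have the receptor complex, CD28 and Tim-1. On the bead we have just two antibodies. PKC-theta accumulation tells us that those antibodies triggered signalling and polarisation, but what would make Tim-1 move?

If Tim-1 simply followed CD3/CD28 signals, the bead might suffice. But surface proteins are often positioned by binding something on the opposing cell, or by the adhesion and cytoskeletal organisation of a real conjugate. Our bead offers no phosphatidylserine, Tim-4, ICAM-1 or fluid membrane, so that whole route is missing. This also explains why the blocking antibody does nothing: there is no ligand on the bead for it to compete with. We cannot infer ligand independence from that result.

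We might also wonder whether tagging or overexpression hides redistribution. Surface expression doesn't prove normal function, and excess protein could mask a small recruited pool. Scoring low expressers would help, but even a perfect construct would face the same incomplete partner.

So we can conclude only that CD3/CD28 stimulation on beads is insufficient to redistribute Tim-1 detectably. Whether it enters a real synapse remains untested. Next we should pair D10 cells with conalbumin-pulsed, I-Ak-positive presenting cells, such as CH27 B cells or matched dendritic cells, using unpulsed partners and the beads for comparison. We should check those partners for Tim-4 and exposed phosphatidylserine, and label them so that we can distinguish the two membranes. Over the same time course, ideally with live imaging too, we measure Tim-1 against a membrane marker at both the contact and the distal pole, since exclusion is also possible. If it moves, the blocking antibody and a ligand-binding mutant then become meaningful tests of why.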